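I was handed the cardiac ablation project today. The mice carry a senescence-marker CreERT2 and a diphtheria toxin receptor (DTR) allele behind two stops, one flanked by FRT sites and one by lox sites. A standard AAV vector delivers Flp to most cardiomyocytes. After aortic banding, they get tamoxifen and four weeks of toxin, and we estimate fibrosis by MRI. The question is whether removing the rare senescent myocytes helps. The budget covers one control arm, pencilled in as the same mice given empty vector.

A quick comparison with empty vector could blame senescent-cell removal for scarring caused by the system itself. Flp leaves most myocytes behind just one stop. If that stop leaks, weeks of toxin could injure them, while empty-vector hearts stay protected. My one control should therefore be Cre-negative DTR littermates given the Flp vector, with identical banding, tamoxifen and toxin. Dropping either drug would break the match. I will report that Cre is unmatched. I am extrapolating from thin liver evidence, so I will first check unbanded controls with and without toxin.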